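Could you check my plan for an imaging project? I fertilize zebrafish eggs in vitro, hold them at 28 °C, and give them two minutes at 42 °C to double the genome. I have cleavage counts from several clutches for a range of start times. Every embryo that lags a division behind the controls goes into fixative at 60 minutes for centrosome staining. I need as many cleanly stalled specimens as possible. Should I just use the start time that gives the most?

Yes. Stall counts mislead when embryos must keep developing, because later health depends on the stage heated. For that purpose, you would favor the brief gap between pronuclear fusion and first prophase, about 18 minutes after fertilization. Your embryos are fixed at one hour, so later survival cannot affect your supply, and the stall itself is what you need. For each start time, divide clean stalls by embryos treated, counting irregular cleavage and acellular patches as failures. Choose the time with the highest fraction across clutches and begin collecting.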